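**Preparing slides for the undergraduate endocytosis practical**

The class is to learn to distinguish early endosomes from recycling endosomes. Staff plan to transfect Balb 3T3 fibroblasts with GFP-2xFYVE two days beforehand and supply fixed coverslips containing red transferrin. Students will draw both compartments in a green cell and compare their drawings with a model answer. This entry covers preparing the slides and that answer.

The picture on each slide comes from cells that have trafficked cargo with the probe inside them. After two days, these fibroblasts have lost their central recycling compartment, so students would draw enlarged, transferrin-filled green endosomes and learn them as normal anatomy.

1. Prepare a trial batch on the class schedule, adding GFP-only and double C215S probe transfections. Neither binds PI3P, so they separate the effect of binding from that of transfection.
2. Feed labelled transferrin for 45 minutes, fix, and stain Rab11a in far red. A recycling assay is no substitute, because release remains normal when the compartment is gone.
3. Using the confocal, tally clusters of each marker beside or beneath the nucleus in a few dozen cells per construct and in untransfected neighbours. Include pale green cells, since they also lose central transferrin receptor.
4. If the probe lowers the tally, reduce expression time or DNA and repeat steps 2 and 3, as the gentler condition may still do damage.
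5. Issue probe slides only from a condition matching the controls. Otherwise, base the practical and model answer on untransfected cells stained for EEA1 and Rab11a.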